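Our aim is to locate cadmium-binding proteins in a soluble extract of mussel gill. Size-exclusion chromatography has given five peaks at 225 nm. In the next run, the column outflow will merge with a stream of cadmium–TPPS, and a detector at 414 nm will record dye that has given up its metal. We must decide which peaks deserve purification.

The natural first choice is reagent in plain buffer, but eluting proteins can bind released TPPS and red-shift it, erasing a true binder's signal. We will therefore suppress that interaction with 0.1% SDS in the post-column reagent (2 µM TPPS, 6 µM cadmium sulfate, 50 mM HEPES–NaOH, pH 8.0), keeping the separation detergent-free. Because mixing dilutes SDS and the recipe is only lightly tested, we will verify that cadmium-free dye still peaks at 414 nm at our flow ratio and heaviest protein load. Any negative obtained without SDS will be classed as inconclusive.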